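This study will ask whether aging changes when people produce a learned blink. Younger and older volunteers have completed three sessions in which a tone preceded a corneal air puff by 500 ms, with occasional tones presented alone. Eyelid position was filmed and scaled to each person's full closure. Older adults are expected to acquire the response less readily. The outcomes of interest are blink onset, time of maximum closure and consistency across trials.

The primary model will include the amplitude of every analyzed blink, with onset and peak time fitted separately:

`latency ~ age_group + amplitude + factor(session) + (1|person) + (1|person:session)`

Amplitude will not be centered within people or age groups, since that would leave the age contrast unadjusted. The term is needed because a cutoff of 0.1 closure also accepts minor lid movements unrelated to the tone. These account for more of the detections in people who learn less, so a simple comparison could suggest mistiming even if their learned blinks are punctual.

The supporting work will proceed as follows.

1. We will retain tone-alone trials with a steady baseline and closure above 0.1, extracting onset, peak time and peak amplitude. The search will extend past 500 ms, though not needlessly far, because extra time admits extra stray movements.

2. We will plot amplitude against latency by age group, looking for large blinks peaking near 500 ms and small events spread throughout. The earliest trials will provide a reference with little learned timing. Running the detector on stimulus-free recordings will estimate false detections, whose frequency and size in people cannot be assumed from mice.

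3. We will verify that the groups share a range of amplitudes and use a spline if the relationship curves. With little overlap, we will describe the adjustment as unreliable.

4. We will refit without amplitude, then with a cutoff above the small scattered events, selected with age labels concealed. An effect lost under adjustment or the higher cutoff may reflect weaker learning. One retained among large, comparably sized blinks will support altered timing.

5. We will compare each person's latency coefficient of variation (standard deviation divided by mean) at both cutoffs, because adjusting means leaves excess scatter intact.

6. We will report frequency, amplitude and adjusted timing separately, with confidence intervals. Unadjusted timing will also appear, since adjustment could conceal an age effect on both size and timing.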